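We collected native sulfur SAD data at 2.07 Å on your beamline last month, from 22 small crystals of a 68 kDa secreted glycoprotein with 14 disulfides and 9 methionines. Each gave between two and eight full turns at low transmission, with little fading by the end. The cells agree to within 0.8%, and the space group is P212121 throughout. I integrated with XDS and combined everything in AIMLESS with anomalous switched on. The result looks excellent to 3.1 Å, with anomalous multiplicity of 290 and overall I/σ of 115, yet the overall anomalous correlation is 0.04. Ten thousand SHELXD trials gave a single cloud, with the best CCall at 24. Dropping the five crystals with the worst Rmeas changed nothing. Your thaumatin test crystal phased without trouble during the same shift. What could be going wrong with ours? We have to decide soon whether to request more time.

My best bet is the merging. Your 37 sulfurs should show at that multiplicity, but Bijvoet differences of 1 to 2% can be buried by residual scaling errors that a strong thaumatin signal survives. Reprocess before requesting time.

1. Give all 22 unmerged sets to phenix.scale_and_merge, keeping Friedel mates separate. It scales locally and weights datasets to preserve anomalous differences. Lower minimum_datafile_fraction to 0.05, or your shortest sweeps may be excluded.
2. The crystals may fall into different groups despite similar cells. Inspect the pairwise correlations in XSCALE, run XSCALE_ISOCLUSTER or dials.cosym, and merge each cluster in Phenix. XDSCC12 can flag harmful sets, but keep everything unless a subset is clearly better.
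3. If two cell edges are similar, some sets may have swapped axes. The same clustering will reveal this, and reindexing against one reference fixes it.
4. Absorption or shadows may be masking the signal. Rerun CORRECT with FRIEDEL'S_LAW=FALSE and check for low ISa.

The gain from remerging isn't guaranteed, so the quickest test is to compare anomalous correlation by resolution in the Phenix, XSCALE and AIMLESS merges. Don't reject single crystals for a correlation near zero, which is normal with signal this weak.

If signal appears, rerun 10,000 SHELXD trials on the best merge, cutting where d″/σ in SHELXC falls to about 1.3, then trying 3.8 to 5 Å. Seek about 23 sites per molecule, since each disulfide appears as one peak, and look for a group separated from the cloud. Even a partial molecular replacement solution from a prediction could locate the sulfurs.

If no merge shows signal, request time for iodide soaks or a helium or vacuum beamline near 2.75 Å.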